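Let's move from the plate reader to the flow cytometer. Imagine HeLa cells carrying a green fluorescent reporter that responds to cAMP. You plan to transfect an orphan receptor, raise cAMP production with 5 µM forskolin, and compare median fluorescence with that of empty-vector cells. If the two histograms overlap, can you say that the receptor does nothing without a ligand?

Not yet. In HEK293T luminescence assays at that dose, the ADGRA3 receptor's C-terminal fragment looks nearly silent because stimulation through Gs offsets inhibition through Gi/o. If your receptor behaves likewise, overlapping histograms would conceal both activities.

So titrate receptor DNA at 0, 5 and 50 µM forskolin, with and without pertussis toxin S1, which uncouples Gi/o except Gz. Divide each median by that of identically treated vector cells. If the effect changes direction, or S1 uncovers a rise, treat the overlap as masking and confirm it in Gs knockout versus parental cells at 5 µM.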